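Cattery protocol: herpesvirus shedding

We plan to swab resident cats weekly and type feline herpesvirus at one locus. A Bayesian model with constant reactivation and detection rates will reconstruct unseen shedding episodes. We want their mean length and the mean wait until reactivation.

1. Treat the fit as provisional. Comparable modelling underestimates infection duration and time to relapse in simulated single-locus Plasmodium vivax cohorts. Should that extend to cats, shedding would look too brief and too frequent.

2. Simulate a few catteries with our schedule, detectability and fitted duration shape, at the estimated mean and about three times it, to see whether long episodes are recognised.

3. Refit with the same priors, so that our actual analysis is tested.

4. Compare both times with their true values. Wherever refits run short, report our figure as a probable lower bound.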